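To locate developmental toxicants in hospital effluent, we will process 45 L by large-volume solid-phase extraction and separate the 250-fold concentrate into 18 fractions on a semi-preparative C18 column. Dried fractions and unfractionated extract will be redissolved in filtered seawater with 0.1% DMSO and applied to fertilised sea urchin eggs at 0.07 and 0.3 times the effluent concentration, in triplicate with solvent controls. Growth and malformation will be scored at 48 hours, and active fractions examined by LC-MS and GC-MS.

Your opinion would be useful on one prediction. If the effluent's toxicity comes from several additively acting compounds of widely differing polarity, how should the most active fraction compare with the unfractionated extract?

At extraction, salts, ammonia and very polar compounds may pass through the sorbent, while particle-bound material may be left behind. These losses affect the unfractionated extract and its fractions equally, so they limit what can be said about the effluent without changing this comparison. The C18 column then distributes the recovered toxicants by hydrophobicity. Compounds of widely differing polarity will enter different fractions, each carrying only part of the total toxicity.

Some material may remain on the column, evaporate during drying or fail to redissolve in seawater. These additional losses would weaken the fractions and widen the gap. Conversely, separation could free a toxicant from organic matter that bound it in the whole extract. To reverse the ranking, that gain would have to outweigh removal of all the other toxicants, which is unlikely with so little organic matter present below the original effluent concentration. Since doses are expressed as effluent equivalents, fractionation itself gives no compound extra enrichment.

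At the final step, the embryos convert dose into a bounded, nonlinear response. If one fraction alone causes maximal damage at 0.3 times effluent concentration, it will appear equal to the whole extract there. The roughly fourfold lower dose should separate them unless that fraction is potent enough to saturate both.

The most active fraction should therefore be less toxic than the unfractionated extract, causing less growth inhibition and fewer malformations at the same nonsaturating dose. For illustration, a fraction holding 40% of the toxic units would need 2.5 times the concentration to match the whole extract. The gap will be small if one compound dominates, whereas evenly shared toxicity could leave every fraction looking weak, especially at 0.07. Such a gap need not indicate loss or synergy, and recombining all 18 fractions should approximately restore the original effect if recovery is good.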